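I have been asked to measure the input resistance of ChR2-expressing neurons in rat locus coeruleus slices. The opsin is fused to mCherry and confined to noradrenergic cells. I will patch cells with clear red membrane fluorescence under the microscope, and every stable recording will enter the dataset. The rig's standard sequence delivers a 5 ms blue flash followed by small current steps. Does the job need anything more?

Choosing each cell by its fluorescence settles its identity. Slow responders get lost in rat locus coeruleus when inclusion depends on spiking to a brief flash. That is when I would provisionally count cells excited by up to 1 s of light, checking that unlabelled cells aren't excited, since results vary among labs.

My cells enter the dataset whether or not the flash makes them fire, so response speed cannot exclude any. I will run the standard sequence and calculate input resistance for every stable red cell.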